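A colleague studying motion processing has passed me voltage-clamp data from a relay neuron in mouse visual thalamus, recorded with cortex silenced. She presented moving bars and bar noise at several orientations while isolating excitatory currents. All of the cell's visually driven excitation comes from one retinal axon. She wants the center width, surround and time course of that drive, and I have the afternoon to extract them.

Postsynaptic maps become ambiguous when many overlapping inputs are added together. Their separate sizes, orientations and surrounds get lost, although such differences can generate direction selectivity even with matched kinetics. That is when I would want to image inputs individually.

This neuron is driven by a single axon, so nothing is pooled at the recording site, and its current already describes the input she cares about. I will average after bar onset as usual, taking kinetics from the center, width at half maximum and the surround from the flanks.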